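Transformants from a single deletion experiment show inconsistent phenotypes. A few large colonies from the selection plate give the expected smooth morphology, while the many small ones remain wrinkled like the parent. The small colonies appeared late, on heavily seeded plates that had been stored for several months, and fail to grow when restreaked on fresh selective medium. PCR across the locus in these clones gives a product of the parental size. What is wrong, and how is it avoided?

The small colonies are almost certainly untransformed background that escaped weak selection. Their late appearance, failure on fresh selective medium and parental PCR product all agree. The drug has probably lost potency during storage, and heavy seeding lets sensitive cells survive and grow. The large, smooth colonies are the likely deletants, so the experiment has probably worked.

Discard the small colonies and streak three or four large ones to single colonies on fresh selective plates. Confirm both cassette junctions by PCR, using primers outside the targeting homology, and check that an internal gene product is absent, with the parent as a positive control. Freeze at least two independent clones with matching phenotypes.

Next time, use plates stored dark at 4 °C for no more than about a month, adding the drug once the agar has cooled to about 55 °C. For kanMX in yeast, 200 µg/ml G418 in YPD is usual, after two to four hours of recovery without drug. Spread the transformation over several plates and pick at two to three days. A control without DNA, plated at the same density, will reveal any breakthrough.

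If background persists, replica plate onto fresh selective medium after one or two days. Should the control still grow on lightly seeded fresh plates, titrate a new drug stock against the parent.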